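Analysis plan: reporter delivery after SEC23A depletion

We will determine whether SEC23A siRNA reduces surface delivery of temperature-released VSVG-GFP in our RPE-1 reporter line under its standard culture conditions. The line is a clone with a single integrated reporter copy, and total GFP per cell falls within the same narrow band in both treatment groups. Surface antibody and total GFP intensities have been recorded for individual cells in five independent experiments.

Partial loss of ER export capacity shows mainly in cells with heavy cargo loads, probably because the remaining paralog can handle lighter ones. When expression varies widely, as after transient transfection, the many modest expressers dilute the defect, and transport must be reported separately by expression level. In this clone, all cells carry nearly the same load in both groups. There is no heavily loaded subset for an overall median to conceal, so we will use one summary per condition.

We will include all healthy, reporter-positive cells, whether or not they have surface signal. Each cell's transport will be its background-corrected surface intensity divided by its background-corrected total GFP. For each experiment, we will calculate R as the knockdown median divided by the control median, and test the five log R values against zero with a two-sided, one-sample t test. We will report percentage inhibition as 100 × (1 − R), using the geometric mean of R, with a confidence interval. The conclusion will apply to the load this line produces.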